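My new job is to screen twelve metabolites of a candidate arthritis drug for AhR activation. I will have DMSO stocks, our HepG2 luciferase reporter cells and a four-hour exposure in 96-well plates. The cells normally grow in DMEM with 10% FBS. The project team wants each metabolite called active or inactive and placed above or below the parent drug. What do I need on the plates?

Every call depends on the vehicle wells, so I'll start there. I can't assume growth medium is silent. Serum-free DMEM, even kept dark throughout, gives about 200–300 times the PBS reading in one such HepG2 line, and ours could behave likewise. With 10% FBS, a third of that might vanish, or nearly all of it. A metabolite could cross my hit threshold just because the denominator moved.

I'll grow the cells normally, then swap to PBS without calcium or magnesium for the four hours. That lowers the baseline and agonists still work. Each plate gets triplicates of DMSO, a known agonist, the parent and the metabolites, all divided by that plate's DMSO mean.

Would PBS alone do? No, because it can make a real agonist look feeble, and "stronger than the parent" could reverse in another fluid. Whole adult human serum also gives a low baseline, so it can be my second.

I'll order serum today, run matching plates in it undiluted, and check the order by CYP1A1 mRNA before sending the team a table.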